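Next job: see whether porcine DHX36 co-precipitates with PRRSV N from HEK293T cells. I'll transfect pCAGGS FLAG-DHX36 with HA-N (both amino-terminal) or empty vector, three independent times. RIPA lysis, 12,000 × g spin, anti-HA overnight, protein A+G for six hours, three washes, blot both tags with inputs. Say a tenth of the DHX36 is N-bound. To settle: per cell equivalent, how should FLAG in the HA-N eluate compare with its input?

If a tenth of the DHX36 is bound to N, complete capture of intact complexes would give an eluate signal one tenth of the input per cell equivalent. A misleading result with good inputs, efficient HA-N recovery and a clean empty-vector lane would most plausibly originate between lysis and elution, since those controls do not show whether complexes survived unchanged.

One possibility is dissociation. RIPA detergents, roughly a day of incubation and three washes can remove a partner while leaving HA-N on the beads. Some loss is likely, but with overexpressed proteins and a concentrated eluate, it would have to be nearly complete to erase the band. A blank lane would warrant a shorter capture in milder detergent before concluding that there is no association.

The other possibility is RNA bridging. Both proteins bind RNA, no nuclease is included, and the spin leaves most ribonucleoproteins in solution. Shared RNA could well account for the association, but that would still be co-precipitation. Raising recovery above a tenth would require enough new binding in dilute lysate to outweigh all the losses, which is less likely. An RNase-treated aliquot becomes necessary if a protein-to-protein contact is to be claimed.

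FLAG in the HA-N eluate should therefore be much weaker than its input per cell equivalent: about 10% at best, and roughly a few percent in practice, with little or none in the empty-vector eluate. The bands could look equal if ten or more times as many cell equivalents of eluate were loaded.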